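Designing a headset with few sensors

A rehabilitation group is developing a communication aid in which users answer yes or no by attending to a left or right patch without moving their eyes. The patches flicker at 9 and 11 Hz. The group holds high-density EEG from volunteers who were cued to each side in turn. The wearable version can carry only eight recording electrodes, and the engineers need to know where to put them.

The sensors belong where attention changes the signal. Each patch usually drives the opposite hemisphere most strongly, yet the change with attention can appear on the patch's own side. A headset built around the response peaks, even peaks pooled over cues, may record flicker well and distinguish answers poorly. How often this happens is uncertain, so examine both hemispheres before fixing the layout.

For each frequency, calculate |mean(F)|² at every electrode, where F contains one condition's single-trial Fourier coefficients. Subtract each volunteer's unattended map from the attended map, then apply a cluster-based permutation test. Threshold the paired t-values at p < .05 and add neighbouring values of like sign. Reverse the signs of whole individual maps at random at least 1,000 times, saving the largest absolute sum each time. With two frequencies, retain clusters whose absolute sums exceed the 97.5th percentile.

These tags lie in the alpha band, so check that the differences peak narrowly at 9 and 11 Hz, as spontaneous alpha also shifts with attention. Draw the eight sites from the retained clusters. Because cluster edges are approximate, confirm the layout's accuracy in new users.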